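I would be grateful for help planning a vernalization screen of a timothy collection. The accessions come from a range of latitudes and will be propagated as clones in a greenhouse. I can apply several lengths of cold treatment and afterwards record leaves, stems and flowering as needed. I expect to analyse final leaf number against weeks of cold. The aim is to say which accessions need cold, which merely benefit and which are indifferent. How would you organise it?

Most timothy accessions grown as greenhouse clones finish with about the same number of leaves whether or not they were chilled, even when cold brings heading far forward or is the only way to get it. A plot of leaves against weeks of cold would therefore make many responsive accessions look indifferent. Build the screen around heading in chilled and unchilled plants grown side by side.

Begin with vegetative plants, including northern and southern accessions whose behaviour you know. A workable cold treatment is 6/4 °C with 8 h days for 15, 12, 10 and 2 weeks. Start these groups in weeks 0, 3, 5 and 13 respectively, so that all finish in week 15. Meanwhile, keep the controls at 20/15 °C with 12 h days.

Next, transfer everything to 20/15 °C and 16 h days. Take care over this choice. Twelve hours stops even chilled plants from flowering, while twenty can mask the requirement you want to find. The northern line BOR N, for instance, needs cold at 16 h yet heads without it at 20 h.

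Follow the plants for about 100 days. Write down each heading date and report the plants that never head separately. Class main and side tillers as vegetative, elongating or generative, because northern plants without chilling often produce stems and no heads.

Then do the trial a second time, as one accession given the same chilling can head fully in one run and not at all in another. If an accession heads in no treatment, try it at 20 h and report that finding for that day length alone.

Use heading and tiller type to assign your three groups, always stating the photoperiod. Accessions that head only after chilling are cold-requiring, and those whose heading is advanced or increased are facultative. Reserve unresponsive for those that repeatedly head as fast and as fully without cold.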